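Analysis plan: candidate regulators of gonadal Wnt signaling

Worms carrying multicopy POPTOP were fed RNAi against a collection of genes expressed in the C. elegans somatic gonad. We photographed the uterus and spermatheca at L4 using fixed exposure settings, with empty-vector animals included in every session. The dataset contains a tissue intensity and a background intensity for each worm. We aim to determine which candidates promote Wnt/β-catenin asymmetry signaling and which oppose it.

These intensities arise when POP-1 and its coactivator SYS-1 drive transcription from an array of TCF sites. Natural targets switch on as the nuclear POP-1/SYS-1 ratio falls, partly through LIT-1-driven export. In the L4 gonad, however, the array can brighten as nuclear POP-1 accumulates. Losing an activator can thus resemble losing an inhibitor, so our assignments will rest on localization and fate.

1. We will calibrate with sys-1 RNAi, expecting roughly tenfold dimming, and a temperature-sensitive lit-1 mutant shifted for the final day, expecting two- to threefold brightening. Findings differ among laboratories, so this check must be run locally and repeated for any new tissue, stage or shift schedule.
2. We will divide background-subtracted intensity by the matched control value and set thresholds from control variation. Hits will be labeled only as raising or lowering POPTOP.
3. Bright hits will be retested with a pop-1 or sys-1 fragment in the same RNAi vector. The increase should vanish, although this does not show that natural targets behave similarly.
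4. We will image GFP::POP-1 and LIT-1::GFP in the gonad, because whole-worm blots can miss local changes. More nuclear POP-1 with less LIT-1 suggests impaired export.
5. We will count seam cells after treating mothers, weakening RNAi for essential genes. Normal is 16 per side. Fewer suggests the unsignaled anterior fate, while about 35–45 suggests lost POP-1 repression.
6. We will divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, and values nearing 1 indicate lost asymmetry.
7. Bright hits with excess nuclear POP-1 and fewer seam cells will be reported as probably restraining POP-1 and possibly promoting signaling. Uncorroborated hits will remain unclassified.

The report will note that the link between POP-1 and brightness is correlative, that increased SYS-1 remains possible, and that seam cells inform us about the gonad only indirectly.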